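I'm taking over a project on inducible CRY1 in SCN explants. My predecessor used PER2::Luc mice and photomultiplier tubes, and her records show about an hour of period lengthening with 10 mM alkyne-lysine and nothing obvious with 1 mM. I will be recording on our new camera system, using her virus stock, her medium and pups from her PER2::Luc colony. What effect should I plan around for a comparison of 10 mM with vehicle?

Raising the expected effect because the readout has changed would leave you with too few slices. Larger CRY1 responses are anticipated when you move from PER2::Luc, where a CRY1 partner is fused to luciferase, to pCry1-Luc, where that partner is native. Your pups come from the same colony, so their clock proteins are unchanged, and a camera simply collects the same light.

Plan around her one-hour effect. Put it and her SD into an ordinary two-group power calculation, run concurrent vehicle controls, and compare each group's change in whole-slice period.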